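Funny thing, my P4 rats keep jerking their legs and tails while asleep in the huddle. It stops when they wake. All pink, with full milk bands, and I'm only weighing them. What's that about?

That's normal sleep twitching, properly called myoclonic twitching, and your pups sound healthy. Newborn rats spend much of their time in active sleep, the infant form of REM sleep, when the muscles are relaxed apart from brief jerks of the limbs, tail and whiskers. At P4 they do an enormous amount of it, and a warm, well-fed huddle is just where you'd expect to see it.

The twitches are driven largely by the brainstem, and they seem to be useful. Each one sends a sharp bit of sensory feedback to the spinal cord, cerebellum and cortex while the rest of the body is still. That is thought to help the developing nervous system map which muscle moves which part. Mark Blumberg's work is the place to start if you fancy reading about it. You'll see less twitching as they get older and spend less time in active sleep.

The fact that it stops on waking is the reassuring part, along with the good colour and milk bands. Awake movements look different, with slower stretching, kicking and rooting. It would only be worth calling the vet if you saw sustained rhythmic jerking or stiffening that carried on after a pup was roused, or a pup that was pale, bluish or failing to gain weight.

Carry on weighing as usual. Keep them warm and the handling short, and weigh at the same time each day. If the wriggling makes the reading jump about, a small tared cup and the balance's averaging mode will help.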